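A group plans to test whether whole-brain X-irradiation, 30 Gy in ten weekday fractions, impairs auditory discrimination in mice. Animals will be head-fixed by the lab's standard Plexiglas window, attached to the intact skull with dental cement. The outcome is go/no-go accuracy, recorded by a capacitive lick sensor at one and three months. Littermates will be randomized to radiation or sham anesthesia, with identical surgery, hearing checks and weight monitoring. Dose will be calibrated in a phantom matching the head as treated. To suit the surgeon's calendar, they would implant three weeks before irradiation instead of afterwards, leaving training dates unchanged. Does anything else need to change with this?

Implanting first puts Plexiglas and dental cement in the beam and means that radiation reaches a head that has already undergone surgery. Both matter only if they could create or conceal a difference in discrimination.

If irradiated mice performed worse, an unintended increase in brain dose would be one alternative explanation. Plexiglas, however, interacts with X-rays much as soft tissue does, and no metal plate is described. Added thickness or radiopaque filler in the cement could alter attenuation or buildup, but the phantom matches the head as treated, which now includes the implant. Surgical inflammation might also amplify radiation injury, yet the skull remains intact and three weeks allows the acute response and wound healing largely to finish. Shams receive identical surgery, so the operation alone cannot produce a group difference. Hearing loss or poor condition could lower accuracy, but those possibilities exist under either schedule, and hearing and weight are already monitored.

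If the groups performed alike, shielding by the implant could be suspected, but the same calibration accounts for it. A deficit might also be obscured by altered practice or by poor performance in recently operated controls. Training dates are unchanged, however, and earlier surgery gives both groups longer to recover before testing. Clouding of the window over the extra weeks could spoil an optical measurement, whereas here the window serves as a mechanical anchor and the outcome comes from a capacitive lick sensor. The cement must hold somewhat longer, but such attachments ordinarily last for months, and this one would be bonded and healed before any exposure. A detached implant would also be obvious at head fixation and would not pass for a discrimination error.

The one direct physical consequence of the new order, extra material in the beam, is already covered by the dosimetry, and the randomized comparison remains intact. The group can implant three weeks before irradiation without changing anything else.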